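A marker earns the word "specific" only among the cells and stages that someone has examined. Elsewhere it may label other populations, which are then mistaken for the intended one.

In cell reprogramming, several standard markers of myelin-forming oligodendrocytes are already present on the rat fat stromal cells used as starting material. Counting positive cells therefore records conversions that never happened.

In the worm C. elegans, the glt-3 promoter is used to restore genes in the excretory cell, but it also works in other embryonic tissues. If a defect is corrected, the wrong cell could receive the credit.

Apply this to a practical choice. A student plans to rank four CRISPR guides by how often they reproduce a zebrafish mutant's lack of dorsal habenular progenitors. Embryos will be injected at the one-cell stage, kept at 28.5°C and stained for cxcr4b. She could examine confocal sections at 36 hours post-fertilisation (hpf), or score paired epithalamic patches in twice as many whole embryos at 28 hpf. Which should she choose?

The second design trusts a label to identify cells without independent evidence.

| Case | Label | Intended cells | Also labelled |
|---|---|---|---|
| Rat | Lineage markers | Converted cells | Starting cells |
| Worm | glt-3 promoter | Excretory cell | Other embryonic tissues |
| Fish | cxcr4b | Habenular progenitors | Pineal projection neurons |

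Each intended population gains credit it hasn't earned. Because this student is looking for a loss, the error would make an effective guide seem useless.

The timing has to be learned from the fish itself. At 28 hpf the paired patches are mainly pineal and can persist without habenular progenitors, whose normal signal is still absent or restricted to a few left-sided cells. She should choose 36 hpf, outline the pineal with the help of HuC/D and nuclear stains, and score the two habenulae individually. Once essentially all stage-matched controls prove positive, she can rank the guides and confirm the best with brn3a at 48 hpf.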